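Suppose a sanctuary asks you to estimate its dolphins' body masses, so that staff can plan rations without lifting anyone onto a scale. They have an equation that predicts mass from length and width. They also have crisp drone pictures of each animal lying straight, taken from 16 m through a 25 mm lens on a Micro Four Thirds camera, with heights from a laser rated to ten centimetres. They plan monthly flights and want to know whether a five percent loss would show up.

The number to notice is sixteen metres. Over water, with the aircraft tilting, effective height error can be three or four times that laser's rating. That makes about two percent in every dimension. Length and width err together, and mass goes roughly as scale cubed, so you get six percent in mass. One picture each month cannot reliably reveal that loss.

Send them up to forty-five metres. Expect the scatter in length to fall by half to two thirds, while the average barely moves.

Those are provisional figures, so have them hover repeatedly over a measured float at several heights, with the lens calibrated, tilt corrected and bad readings smoothed. Fit the relative variance to (s/H)² + (kpH/(fL))² + c², where H is height, s is effective height error, k is repeat-marking error in pixels, p is pixel pitch, f is focal length, L is length and c is constant scatter. Working in metres, fly near √(Lfs/(kp)), within tested and permitted limits.

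Widths span fewer pixels and favour lower flights, so check the repeatability of mass itself on new hovers before promising five percent.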